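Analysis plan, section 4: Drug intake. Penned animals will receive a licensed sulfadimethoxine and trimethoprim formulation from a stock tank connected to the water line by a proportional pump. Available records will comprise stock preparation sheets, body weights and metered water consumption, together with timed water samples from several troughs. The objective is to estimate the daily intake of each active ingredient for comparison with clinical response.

Quantify each ingredient in every trough sample, and calculate its daily dose as the sum of concentration (mg/L) multiplied by interval consumption (L/kg). Do not derive either from the labelled ratio unless assays confirm that this installation preserves it. Even freshly mixed, homogeneous-looking stock can deliver sulfadimethoxine near target and trimethoprim more than tenfold below it. How widely this occurs is uncertain, so no standard correction will be applied. Any unassayed ingredient will be tabulated as "not determined", with a footnote stating its nominal dose and that delivery may have been far lower.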